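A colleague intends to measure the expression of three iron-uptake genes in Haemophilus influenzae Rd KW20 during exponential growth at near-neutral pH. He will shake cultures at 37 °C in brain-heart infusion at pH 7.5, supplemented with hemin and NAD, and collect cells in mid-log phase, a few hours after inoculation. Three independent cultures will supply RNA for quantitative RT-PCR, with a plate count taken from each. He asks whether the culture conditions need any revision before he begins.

Growing Haemophilus in near-neutral broth is routine, and its drawback appears when the aim is a large live harvest the next day. After 18 hours of shaking in supplemented brain-heart infusion without added ornithine, Rd KW20 started at pH 7.5 yields only about a quarter of the viable cells it yields from pH 9.0. Neutralization of acidic waste is the likeliest reason for the difference. For that kind of harvest, the broth should be raised to pH 9.0 with NaOH.

This plan, however, asks what genes are doing during growth near neutrality. The pH is part of the question, and an alkaline start would replace the condition he wants to describe. His cells will also be collected in mid-log phase, so the number alive the following morning has no bearing on his RNA.

He should keep the usual 10 µg/ml hemin and 2 µg/ml NAD, sample all three cultures at the same growth stage, and stabilize the RNA promptly. The plan should go ahead at pH 7.5 as written.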